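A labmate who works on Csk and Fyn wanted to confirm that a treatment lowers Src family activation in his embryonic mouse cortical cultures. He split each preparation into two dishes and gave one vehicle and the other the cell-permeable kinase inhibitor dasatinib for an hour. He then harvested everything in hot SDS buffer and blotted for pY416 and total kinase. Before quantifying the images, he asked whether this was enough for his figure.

His approach is sound. Whole-cell extracts become misleading when a manipulation reaches only a small pool of kinase. Csk knockdown in these neurons is such a case, because Csk acts mainly at the plasma membrane and unaffected internal kinase probably masks the change. There, one would biotinylate the surface, lyse without SDS, and compare pY416 in a streptavidin pull-down with its input.

Here the treatment is a drug that enters cells and binds the kinases directly. It reaches perinuclear and surface pools alike, so there is no large untouched pool to conceal the response. He can finish in the ordinary way.

1. He should confirm that paired dishes received the same solvent concentration and were harvested equally quickly. Hot SDS is suitable, since it stops kinases and phosphatases and no protein associations need to survive.
2. He should verify that equal protein was loaded, with each treated sample on the same membrane as its vehicle partner.
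3. He should use a dilution series to check that the bands are unsaturated, especially in the vehicle lanes.
4. He should subtract local background and divide each pY416 signal by its total kinase signal. A total protein stain will reveal whether kinase abundance itself shifted.
5. He should divide each treated value by its paired vehicle value, counting independent neuron preparations as replicates.
6. He should test the logarithms of these fold changes against zero with a one-sample t test and display every pair. Any band too faint to measure should be reported as below the quantification limit.

The legend should refer to Src family phosphorylation, since the antibody recognizes the corresponding site in both Src and Fyn. A consistent decrease would answer his question, and the samples he already has are sufficient to look for it.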